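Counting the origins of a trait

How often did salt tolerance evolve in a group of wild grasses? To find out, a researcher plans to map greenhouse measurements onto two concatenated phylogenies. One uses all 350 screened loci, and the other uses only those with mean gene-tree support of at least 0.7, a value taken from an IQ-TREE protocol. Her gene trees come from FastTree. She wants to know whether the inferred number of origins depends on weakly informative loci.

The usual approach treats matching counts as evidence of robustness, but here both trees may contain almost identical data. FastTree's supports sit well above IQ-TREE's, so the borrowed threshold may exclude very little.

She should first rescore each locus with `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`, average all internal supports including zeros, divide by 100, and then apply 0.7. The gap's size in plants is uncertain, so she should check how many loci each program rejects. Comparing origins becomes informative once the two locus sets differ substantially.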